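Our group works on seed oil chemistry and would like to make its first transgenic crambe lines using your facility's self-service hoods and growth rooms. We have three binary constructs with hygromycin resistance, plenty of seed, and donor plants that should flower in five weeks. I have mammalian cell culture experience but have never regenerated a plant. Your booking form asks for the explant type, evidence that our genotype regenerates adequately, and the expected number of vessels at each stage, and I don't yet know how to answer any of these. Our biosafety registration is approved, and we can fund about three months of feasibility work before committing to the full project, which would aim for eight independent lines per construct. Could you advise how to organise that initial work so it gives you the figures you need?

I'd spend the three months on an explant comparison, a hygromycin kill curve and one small transformation. Start from seed now, since crambe is usually transformed using seedling tissue, and keep the donor plants for fresh seed. Arrange a supervised first session, as your aseptic technique will transfer but the cutting takes practice.

In weeks 1 to 5, compare hypocotyl segments and cotyledonary nodes from sterile seedlings about five to seven days old. Use 60 of each, ten per dish, and repeat with a second sowing. Follow a published crambe recipe, typically MS with 3% sucrose, thidiazuron or BAP, and a little NAA, at 22 to 25 °C with 16 hours of light. Put hypocotyls on the form provisionally. Nodes are a good fallback because they shoot readily, though they give more escapes and chimeras. Shoots on roughly 30% of explants in both sowings, with photographs and subsequent rooting, would be reasonable evidence. If both types fall short, test them freshly cut and inoculated, without selection, before rejecting them. Inoculation often reduces regeneration but can stimulate it in some wounded tissues, so you need to check which way crambe goes.

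Alongside this, test hygromycin at 0, 2.5, 5, 10 and 20 mg/L, far below most mammalian doses, and choose the lowest that prevents green shoots.

In weeks 5 to 13, inoculate about 200 explants with one construct, co-cultivate for two or three days, then transfer to selection with 150 to 300 mg/L ticarcillin/clavulanate, subculturing fortnightly. Keep an extra 30 inoculated and 30 mock-inoculated explants off selection, and use the inoculated group for your final regeneration figure. If only the selected explants fail, try a week of recovery before adding hygromycin. Record survivors, vessels and weeks at each stage, and check shoots by PCR, counting only one line per explant.

For provisional vessel numbers, assuming 2% efficiency, 24 lines need 1,200 explants. That means about 120 dishes per transfer, or 40 if you stagger the constructs, plus roughly 40 germination jars, 75 rooting vessels and 50 pots overall. Replace these with your pilot figures and add half again, since a handful of events gives only a rough rate. Pilot rooting may run past month three.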